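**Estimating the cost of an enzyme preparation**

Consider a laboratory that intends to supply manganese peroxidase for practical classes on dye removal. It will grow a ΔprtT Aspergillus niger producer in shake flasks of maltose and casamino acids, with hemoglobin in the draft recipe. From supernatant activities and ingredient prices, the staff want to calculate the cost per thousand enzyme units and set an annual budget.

Settle the supplement before costing the recipe. Treating hemoglobin as an essential heme source can inflate the budget, because in this system 5 g/L soy protein or 7.5 g/L skim milk yields at least as much activity as 2.5 g/L hemoglobin. Neither supplies heme, and soy is much cheaper.

Experience varies across laboratories, so obtain local figures. Sterilize a 50 g/L soy stock at 121 °C for 15 minutes, but filter hemoglobin at 0.2 μm, as autoclaving forfeits over half the yield. Compare triplicate cultures containing no additive, soy, hemoglobin, fresh unautoclaved hemin at 500 mg/L, and soy with hemin. Albumin is a poor stand-in for soy, since its partial effect makes hemoglobin seem indispensable.

Assay after two and four days. Obtain net activity by subtracting the untransformed host's reading in each medium, which removes signal from the additives. Then calculate:

Cost per thousand units = 1,000 × medium cost per liter ÷ net units per liter.

Budget for soy if it equals or betters hemoglobin's gain, with hemin only if it contributes more. Otherwise, budget for the most effective supplement.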